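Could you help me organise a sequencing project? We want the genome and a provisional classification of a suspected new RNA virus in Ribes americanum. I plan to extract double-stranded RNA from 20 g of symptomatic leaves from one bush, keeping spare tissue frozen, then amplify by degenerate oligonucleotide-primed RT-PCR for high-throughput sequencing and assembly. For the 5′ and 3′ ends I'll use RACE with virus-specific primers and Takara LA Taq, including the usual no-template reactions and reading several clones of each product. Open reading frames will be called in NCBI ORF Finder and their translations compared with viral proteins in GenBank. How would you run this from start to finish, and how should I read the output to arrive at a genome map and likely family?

Non-specific amplification also copies host, fungal and reagent nucleic acids. However, a false gene would require a misjoin supported by overlapping reads, which is unlikely after dsRNA enrichment. Contaminants and co-infecting viruses should usually form separate contigs, and specific RT-PCR from spare tissue can verify the joins.

LA Taq introduces occasional errors and adds terminal adenosines, but clone consensus removes scattered errors, and the overhangs lie outside the primers. RACE tailing can obscure a matching terminal base, which a second tailing nucleotide resolves. Neither effect should alter the classification.

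The plan is sound. Extract with PVP and a reducing agent to control Ribes phenolics, enrich on cellulose, and denature the dsRNA before reverse transcription. Trim adapters and degenerate primers, assemble, and identify viral contigs with BLASTx. Remap reads, confirm weak regions by Sanger sequencing, and complete both ends by RACE, tailing the RNA if it lacks poly(A). Map ORFs, allowing overlaps, and annotate replicase, movement and coat proteins where recognisable, leaving unmatched ORFs as hypothetical. Assign the likely family from polymerase phylogeny and gene order, then apply its ICTV identity thresholds to judge novelty. This yields a genome map and provisional classification, although it does not establish what caused the symptoms.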